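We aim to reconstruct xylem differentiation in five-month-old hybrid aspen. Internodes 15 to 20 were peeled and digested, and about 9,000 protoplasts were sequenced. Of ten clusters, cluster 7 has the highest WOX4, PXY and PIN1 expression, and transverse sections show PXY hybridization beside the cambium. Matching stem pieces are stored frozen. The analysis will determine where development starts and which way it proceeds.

Before choosing any root, we will match clusters to whole transcriptomes of rays, vessels and fibers microdissected from the stored pieces. Each assignment will require agreement between correlation and overlap of upregulated genes. Cluster 7 could be ray parenchyma, which carries these markers, hybridizes beside the cambium and stays behind when peeling removes most initials. If it matches rays, arrows will point toward it, and candidate origins will come from the remaining clusters. Experience elsewhere is inconsistent, so we will check that match in our aspen without presuming it.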